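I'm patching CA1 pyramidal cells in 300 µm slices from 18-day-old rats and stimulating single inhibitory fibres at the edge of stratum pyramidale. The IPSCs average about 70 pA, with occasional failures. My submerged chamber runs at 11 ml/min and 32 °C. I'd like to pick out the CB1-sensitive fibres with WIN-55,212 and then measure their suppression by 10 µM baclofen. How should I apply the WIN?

Give 1 µM for only two minutes, keeping your present flow and temperature. The standard ten-minute application washes out poorly, and you can identify a fibre from a partial dip, typically around 40%. A pulse this brief can reverse with about five minutes of ordinary washing, probably because little drug builds up in the slice. You therefore need no antagonist, which would itself occupy CB1. Evidence for this recovery is limited, so check every cell: start baclofen only once the mean amplitude holds within its baseline range, and otherwise wash longer or discard the recording.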